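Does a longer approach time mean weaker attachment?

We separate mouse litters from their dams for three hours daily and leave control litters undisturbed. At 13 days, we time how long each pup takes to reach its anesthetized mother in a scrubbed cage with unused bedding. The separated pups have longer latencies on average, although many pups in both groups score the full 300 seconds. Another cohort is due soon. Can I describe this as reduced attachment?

Calling this reduced attachment could mislabel a difference in fear. With nothing familiar underfoot, 13-day-old mice often freeze even when their mother is nearby, which drives latencies toward your cutoff. Score your videos for immobility.

For the next cohort, give each pup a new, evenly spread floor of 100 cc of clean corncob blended with 30 cc of dirty bedding from its own home cage. Those amounts have not been optimized, so check that most untreated pups reach the dam, and then keep the blend identical for both rearing groups.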